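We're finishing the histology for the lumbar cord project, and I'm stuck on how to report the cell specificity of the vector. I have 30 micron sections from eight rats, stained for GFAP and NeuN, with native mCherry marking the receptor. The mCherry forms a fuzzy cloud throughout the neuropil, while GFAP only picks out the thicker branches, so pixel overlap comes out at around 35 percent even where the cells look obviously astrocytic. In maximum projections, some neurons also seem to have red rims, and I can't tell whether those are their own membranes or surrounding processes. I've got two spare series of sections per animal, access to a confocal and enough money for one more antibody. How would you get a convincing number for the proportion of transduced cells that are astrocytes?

Spend the money on SOX9 and count cells. It labels astrocyte nuclei, giving you something unambiguous to score. Your 35 percent overlap is unsurprising because GFAP misses most fine processes.

1. Stain one spare series for SOX9, NeuN and DAPI, keeping mCherry native. Pilot a few sections first, since heat retrieval can destroy its fluorescence, and reserve the other series.
2. Sample three to five evenly spaced sections per rat with a 60x oil objective, sequential channels, a 1 Airy unit pinhole and 0.5 micron steps. Exclude the central canal, where ependymal cells also express SOX9.
3. With SOX9 and NeuN hidden, mark 100 to 200 transduced cells per rat, requiring mCherry closely surrounding a nucleus across consecutive planes. Then classify them as SOX9 positive, NeuN positive or neither.
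4. Judge red rims in single planes and orthogonal views. Signal inside the soma or continuing into a dendrite supports neuronal expression, while patchy rims continuous with neuropil suggest astrocytic wrapping. Confocal cannot separate touching membranes, so score unresolved cells as ambiguous.

Report the SOX9-positive percentage of mCherry cells per rat, with the mean and confidence interval across eight rats, alongside the neuronal percentage. If many rims remain ambiguous, also give a conservative estimate counting all of them as neurons.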